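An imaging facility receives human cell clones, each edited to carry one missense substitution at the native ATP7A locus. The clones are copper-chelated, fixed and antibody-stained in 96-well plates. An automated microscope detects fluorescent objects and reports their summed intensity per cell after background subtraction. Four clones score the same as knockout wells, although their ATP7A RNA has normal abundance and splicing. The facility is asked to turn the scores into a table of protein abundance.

**1. Can these scores be reported as abundance?**
They cannot, because the software measures signal that stands out from its surroundings. At native expression, ATP7A stands out mainly when collected in the trans-Golgi network. Spread thinly, a full complement can fall below the detection threshold and be subtracted as background. Copper-loaded parental wells can demonstrate this, since their signal fades as the protein leaves the Golgi.

**2. How should the four clones be measured?**
Run equal amounts of their lysates on a Western blot with parental and knockout cells, and normalise ATP7A to a loading control. Use those values for abundance, and label the imaging column "concentrated signal". Normal RNA makes failed localisation the first hypothesis, but that preference has modest support, so test every clone.

**3. What would each result mean?**
A parental-strength band identifies a failure to concentrate in the Golgi, although it does not reveal where the protein went. A reduced band suggests instability. In that case, compare cells grown at 30 °C and 37 °C on the same blot, where recovery at 30 °C would support misfolding.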